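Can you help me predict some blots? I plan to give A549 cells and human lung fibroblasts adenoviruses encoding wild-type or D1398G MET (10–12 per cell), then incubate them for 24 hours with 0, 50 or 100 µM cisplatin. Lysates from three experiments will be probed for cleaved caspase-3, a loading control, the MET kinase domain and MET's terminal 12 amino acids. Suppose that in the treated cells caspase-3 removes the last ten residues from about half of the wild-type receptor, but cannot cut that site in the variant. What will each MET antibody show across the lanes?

Cleavage blots are easiest to read when a cut produces a resolvable size change and the antibodies recognise every version of the substrate equally. MET only partly fits that description. Ten residues amount to about 1 kDa on a roughly 145 kDa beta chain, so clipped and intact receptors will comigrate. The cut does, however, remove ten of the terminal antibody's twelve target residues, and the released peptide will run off an ordinary gel. Cleavage will therefore appear as lost signal.

D1398G itself lies within that twelve-residue sequence and could weaken recognition. It sits near the edge, leaving the last ten residues unchanged, so complete loss of binding is unlikely. Comparing each construct with its own untreated lane cancels any constant affinity difference.

The cells also contain their own wild-type MET, especially A549, which could produce a small decline in the variant lanes. Adenoviral expression will probably dominate that background. Separately, caspases can cut MET near the membrane to release a roughly 40 kDa kinase fragment. This could reduce the full-length band with both antibodies, so the ratio of terminal to kinase-domain signal is the best measure of tail removal.

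In untreated lanes, both antibodies should detect both receptors at about 145 kDa, probably with some 170 kDa precursor. With cisplatin, the terminal antibody should show wild-type signal falling to about half relative to the kinase-domain signal, probably further at 100 than at 50 µM, while the variant signal is largely retained. The kinase-domain antibody should show broadly similar bands across the lanes, with no visible shift or new doublet, although stronger apoptosis may bring some fading and a 40 kDa fragment. Cleaved caspase-3 should rise with either construct, and the same general pattern should appear in both cell types.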